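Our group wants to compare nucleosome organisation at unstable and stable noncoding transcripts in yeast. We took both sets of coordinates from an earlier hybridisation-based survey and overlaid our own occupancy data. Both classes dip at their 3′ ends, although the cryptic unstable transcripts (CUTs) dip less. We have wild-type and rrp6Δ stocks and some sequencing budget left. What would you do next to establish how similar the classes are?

I would spend the budget on testing the CUT labels. A weaker copy of the stable profile is just what you would see if some stable transcripts had been listed as CUTs, and deeper nucleosome sequencing would not remove that ambiguity.

Grow both strains as you did for the chromatin work and collect replicated, strand-specific RNA-seq. Put coverage on a scale of ten million mapped reads and take replicate means. At each base, divide mutant coverage plus one by wild-type coverage plus one. An entry is confirmed when this ratio remains around two or higher along it.

Ideally, build an independent annotation as well. Use a hidden Markov model that favours long segments of elevated ratio, and strip out rRNAs, snRNAs, snoRNAs and genotype artefacts. Join nearby fragments on one strand, setting the gap by RT-PCR or beginning with 450 bp. Keep calls of at least 100 nucleotides that lie above the lowest third of nonzero mutant coverage. Pair them with survey entries when the overlap reaches a quarter of either length.

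Now inspect coverage and fold change in both groups. Weakly covered failures remain open questions. Well-covered failures are probably not CUTs, though they might be substrates of another nuclease.

The most important step is to split the plot. Show all listed CUTs, confirmed CUTs and unconfirmed entries as three curves, beside stable noncoding and protein-coding transcripts, using 500 bp around each end without rescaling. If the resemblance lies mainly in the unconfirmed curve, drop the claim that the classes share it. If it holds for confirmed CUTs, investigate flanking genes and digestion bias.

Make sure the conclusion survives slightly different cutoffs, independently mapped boundaries and, if affordable, another strain. Variable termination can flatten real depletion, so a level curve means only that no well-defined 3′ depleted region is visible. Support for a class difference is still thin, and your own split curves should decide.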